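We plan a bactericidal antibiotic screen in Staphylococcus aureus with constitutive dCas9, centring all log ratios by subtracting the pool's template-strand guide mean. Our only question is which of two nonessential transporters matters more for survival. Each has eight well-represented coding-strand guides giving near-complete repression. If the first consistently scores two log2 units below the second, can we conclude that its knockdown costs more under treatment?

An off-target effect would be most people's objection, but agreement among eight guides makes that unlikely. What catches my eye is a reference assumed to do nothing. Weakened reagents often keep some activity, and where the system responds sharply, the baseline moves. Template-strand guides do repress mildly, and those against ribosomal genes tend to improve survival, so your reference may well sit high.

To mislead you, however, that offset has to enter the quantity you interpret. It would if you asked whether either transporter differed from zero. You are asking about the gap between two scores from one pool, and the same number is subtracted from both, so it cancels exactly.

Yes, that result would show that silencing the first transporter costs more relative fitness under the drug. Centre the data as planned, compare the two sets of coding-strand guides directly, and report the difference with its uncertainty.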